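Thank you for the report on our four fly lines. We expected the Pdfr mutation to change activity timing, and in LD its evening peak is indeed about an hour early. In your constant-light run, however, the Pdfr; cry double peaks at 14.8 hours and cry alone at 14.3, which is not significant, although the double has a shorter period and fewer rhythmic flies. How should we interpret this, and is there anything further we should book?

I would treat the constant-light peak comparison as inconclusive, and book a light intensity series. In flies lacking both Pdfr and CRY, peak time can depend on brightness, while cry alone barely moves. The double can peak hours later than cry in dim light yet match it in bright light, so our single intensity may have hidden a difference. Your LD result stands, as an early evening peak is the expected Pdfr phenotype. The double's shorter period and reduced rhythmicity also suggest that Pdfr matters in constant light.

Peak time in a free run also depends on both starting phase and period. A clock running one hour faster gains five hours in five days, so genotypes that start apart can coincide on the days scored. Peak times also come only from rhythmic flies, leaving a smaller and possibly less affected sample of doubles. Finally, the two peaks may represent different activity bouts. Flies lacking both PDF signalling and CRY can lose the normal LD evening peak, so the double's peak could have drifted in from another time of day.

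The quickest check is to look up our run's intensity, compare the double with cry alone in LD, then follow individual actograms into constant light to see where each peak originates. Next, we should compare fitted peak times on day two, alongside period. This limits drift, and the double's rhythm tends to fade after four or five cycles. Flies with split rhythms should be scored separately.

For the series, run all four lines with five days of identical LD and ten of constant light at about 30, 300 or 1,000 lux, measured at the tubes. Use 32 flies per line and about 64 doubles at each intensity, and repeat before publishing. Your stocks may respond differently, so test whether the gap between genotypes changes with brightness, and report each result with its intensity. Add constant darkness only if you need to know whether the defects are specific to light, as most doubles are arrhythmic there. A PER staining time course in the evening neurons would examine their clock directly, but score amplitude and nuclear localisation, since PER cycles weakly in these doubles and may not track activity.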